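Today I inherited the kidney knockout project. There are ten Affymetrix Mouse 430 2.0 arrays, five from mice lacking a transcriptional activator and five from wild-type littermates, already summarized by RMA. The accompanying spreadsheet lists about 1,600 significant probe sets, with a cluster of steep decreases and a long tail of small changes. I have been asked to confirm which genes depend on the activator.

Losing an activator suggests one-sided regulation, so I can't assume RMA removed intensity-dependent bias. That whole tail might be mostly artifact. I'll first see whether it follows a bend in the M-versus-A plot (log2 difference against log2 average).

If so, I need one shared set of 5,000 stable probe sets, reached through four rounds of ranking within arrays and pruning the highest rank variances. For each array, I'll lowess-fit their departures from their trimmed means against intensity, then subtract the fit from every gene. Once the plots are level, I'll retest and compare lists.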